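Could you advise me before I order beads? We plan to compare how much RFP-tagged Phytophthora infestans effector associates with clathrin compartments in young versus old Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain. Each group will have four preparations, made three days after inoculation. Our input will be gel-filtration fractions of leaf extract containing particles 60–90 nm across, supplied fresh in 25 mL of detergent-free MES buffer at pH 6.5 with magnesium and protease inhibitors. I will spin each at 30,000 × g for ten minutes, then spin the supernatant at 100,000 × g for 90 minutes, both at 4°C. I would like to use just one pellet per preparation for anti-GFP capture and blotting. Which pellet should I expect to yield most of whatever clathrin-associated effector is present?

Where should particles this size sediment? Taking a coated vesicle as roughly 300 S, the first spin moves it about (3 × 10⁻¹¹ s) × (3 × 10⁵ m/s²) × 600 s, or 5 mm. The second moves it (3 × 10⁻¹¹ s) × (10⁶ m/s²) × 5,400 s, or 160 mm. With a path of several centimetres in a 25 mL tube, I would lose a modest minority in the first spin and collect nearly everything else in the second.

Could the effector be on larger clathrin-bearing membranes that pellet early? In crude extract, that would worry me, because plasma membrane sheets and endosome clusters could carry much of it. But your input has already been selected at 60–90 nm, so those structures should be largely gone.

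Could the particles clump after sizing? Mildly acidic buffer with magnesium can encourage that, but these fractions are fresh, and no freezing, concentration or pelleting precedes the first spin. Most of the material would have to form sizeable clusters to reverse the result, which I think unlikely.

Could the coats fall off, separating the GFP handle from the cargo? MES at pH 6.5 with magnesium stabilizes clathrin coats. The absence of detergent preserves the membranes, while cold and inhibitors limit proteolysis.

Might old and young leaves need different pellets? Age could change which compartments hold the effector, but both inputs have the same size range and buffer, so I expect similar sedimentation. Your comparison will describe that size class.

I would order the beads and use the 100,000 × g pellet from every preparation. I am quite confident that it will contain most of whatever clathrin-associated effector these fractions hold, although that amount may be small.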